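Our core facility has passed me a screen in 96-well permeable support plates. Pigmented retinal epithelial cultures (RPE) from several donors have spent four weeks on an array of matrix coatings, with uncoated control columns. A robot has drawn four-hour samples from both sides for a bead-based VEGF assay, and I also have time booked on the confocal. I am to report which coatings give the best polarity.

Beads will not rescue such a brief collection. Polarized cells in coated wells can still yield even or apical-heavy VEGF, pushing the controls to the top, so those readings are only supplementary. I will stain BEST1 and take confocal side views, first verifying that both surfaces resolve through the pigment. Otherwise I need cryosections. For each well, I will divide basolateral intensity per signal area by its apical equivalent, expecting more than one if polarity is correct. Means across donors will set the order, with differences inside donor variation left tied.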